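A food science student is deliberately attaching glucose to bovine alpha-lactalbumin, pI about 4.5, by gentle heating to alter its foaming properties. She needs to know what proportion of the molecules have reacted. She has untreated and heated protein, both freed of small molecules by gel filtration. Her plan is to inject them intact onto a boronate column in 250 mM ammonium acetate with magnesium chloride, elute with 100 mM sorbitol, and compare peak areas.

**Why might the retained peak misrepresent her yield?**

Alpha-lactalbumin is acidic, and a salty buffer containing magnesium can cause acidic proteins to bind without any attached glucose. Unreacted molecules would then count as product. Her dilute sorbitol may also fail to release everything, and she cannot rely on the two errors cancelling.

**How should she choose her conditions?**

She should begin with magnesium-free 100 mM ammonium acetate at pH 8.6. Injecting both preparations repeatedly across a salt series, she should select the level at which untreated protein binds least and areas remain reproducible. She should expect elution to take about 400 mM sorbitol, increasing it until the peak stops growing. Apparent yield is the eluted area divided by the combined eluted and unretained areas, after blank correction at 280 nm. The untreated value belongs beside it.

**How can she tell that these conditions suit a milk protein?**

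They derive from one fungal enzyme, so she needs intact mass spectra. Retained protein should mostly carry sugar adducts, at +162 Da per glucose, and unretained protein should mostly lack them. Extra salt is worth considering only if much of the product escapes capture.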